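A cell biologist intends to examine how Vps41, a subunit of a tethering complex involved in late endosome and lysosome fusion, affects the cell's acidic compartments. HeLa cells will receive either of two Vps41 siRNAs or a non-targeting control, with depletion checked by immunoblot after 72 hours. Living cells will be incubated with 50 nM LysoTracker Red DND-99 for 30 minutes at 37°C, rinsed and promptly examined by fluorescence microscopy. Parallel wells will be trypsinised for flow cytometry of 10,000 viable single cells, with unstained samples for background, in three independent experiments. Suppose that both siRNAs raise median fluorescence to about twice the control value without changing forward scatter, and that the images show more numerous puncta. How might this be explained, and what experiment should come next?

Let's imagine we conclude that acidic compartments have expanded and later prove wrong, despite a good blot, two agreeing siRNAs and clean unstained samples. Which step could those controls have missed?

One candidate is dye retention unrelated to acidity, since unstained cells only report autofluorescence. But LysoTracker is a weak base that concentrates in acidic organelles, and at 50 nM for 30 minutes that trapping normally dominates. To double the total, nonspecific staining would have to grow by as much as the entire control signal. We also see more discrete puncta in living, adherent cells, which argues against diffuse retention or a trypsinisation artefact, while unchanged forward scatter argues against simply having bigger cells. This explanation is unlikely.

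The other candidate is our interpretation. LysoTracker reports acidic volume together with pH, and it labels late endosomes and autolysosomes as well as lysosomes. We would be overreaching if we claimed that each lysosome was more acidic or degraded cargo better. That limits what we can name, but the extra puncta still support an expanded acidic population.

So our likeliest reading is that Vps41 depletion really does increase the number, and probably the total volume, of acidic compartments. With less HOPS tethering, late endosomes still acidify but fuse inefficiently with lysosomes and accumulate. Compensatory lysosome production through TFEB or TFE3 may contribute.

Next we should test fusion directly. We preload lysosomes with one fluorescent dextran and chase overnight, then pulse a second colour and follow their mixing over roughly 30 minutes to four hours in control, depleted and siRNA-resistant Vps41 rescue cells. We expect delayed mixing after depletion, restored by rescue, whereas normal delivery would favour increased biogenesis alone. Alongside, Rab7 and LAMP1 staining will help characterise the compartments, and a bafilomycin A1 well should abolish most of the LysoTracker signal.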